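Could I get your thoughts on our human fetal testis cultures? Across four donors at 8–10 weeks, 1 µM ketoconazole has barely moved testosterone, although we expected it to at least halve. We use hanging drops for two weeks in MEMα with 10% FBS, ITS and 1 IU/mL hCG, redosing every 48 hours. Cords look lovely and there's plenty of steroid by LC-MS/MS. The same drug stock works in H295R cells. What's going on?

My best bet is the hCG. At 1 IU/mL for two weeks, it can mask a partial block, probably by raising steroidogenic capacity. Leave it out of the base medium and keep it as a separate arm to show that the tissue responds. At 8 to 10 weeks, explants in your medium should make enough testosterone without it. Results vary between labs, so check this in your own cultures first.

- Split one donor's tissue into vehicle and 1 µM ketoconazole, each with and without hCG, and sample every 48 hours. If inhibition returns without hCG, omit it. If you need hCG, titrate down to about 0.01 IU/mL and keep it only if suppression persists, as low doses may interfere too.
- Serum binding comes next, as ketoconazole is highly protein bound, though 1 µM can work in 10% FBS. Include a vehicle and drug pair in 2% FBS, and switch if that works and omitting hCG isn't enough.
- Fragment variation can hide an effect, so normalise each drop to a pretreatment collection.

Meanwhile, check your LC-MS/MS data for a raised progesterone to androstenedione ratio, which would indicate CYP17A1 inhibition. If neither medium change helps, try 3 and 10 µM, checking histology for toxicity, as 10 µM can disrupt the cords.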